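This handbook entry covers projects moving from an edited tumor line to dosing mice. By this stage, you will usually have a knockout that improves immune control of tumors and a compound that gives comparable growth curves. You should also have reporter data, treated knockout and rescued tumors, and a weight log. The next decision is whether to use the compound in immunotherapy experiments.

1. Read up on the compound's other targets, because dosing exposes immune cells that editing never touched. Acriflavine can cut tumor leukocytes by about half although Ago2 deletion raises them, with all the routine controls looking fine.
2. Repeat both interventions and their controls in immunocompetent and Rag2-deficient animals, since equal growth can have different causes.
3. Compute R as mean intervention volume over mean control volume, and fit log volume against intervention, host and their interaction. R rising toward 1 in deficient animals means adaptive immunity is required. An unchanged, low R means it is dispensable.
4. Measure CD45+ cells and subsets per milligram near day five, when size confounds least, and later. This reveals infiltration moving the wrong way.
5. After any decrease, sample blood, spleen and treated knockout tumors to detect effects beyond the cancer cell target.
6. Advance only compounds that match the knockout in steps 3 and 4. Otherwise, rely on genetics for mechanism and assess another inhibitor.

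Support for such reversals is thin and labs disagree, so check each compound and model.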